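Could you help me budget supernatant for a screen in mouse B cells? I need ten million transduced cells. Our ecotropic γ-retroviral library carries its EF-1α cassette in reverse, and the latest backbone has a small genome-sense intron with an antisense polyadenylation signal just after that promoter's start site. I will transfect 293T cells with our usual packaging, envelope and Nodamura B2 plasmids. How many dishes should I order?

Your mix still contains B2, although that intron already prevents double-stranded RNA by ending the antisense transcript early. With nothing to rescue, B2 can lower titer, so omit it before sizing production. Evidence for the penalty is limited; check three paired preparations, substituting empty plasmid for B2.

Titer on your B cells at under 20% positive: transducing units per mL = positive fraction × cells seeded ÷ mL added. Divide ten million by that titer, then by harvest volume per dish, and add spares. If yield remains poor, look for competing backbone splice sites.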